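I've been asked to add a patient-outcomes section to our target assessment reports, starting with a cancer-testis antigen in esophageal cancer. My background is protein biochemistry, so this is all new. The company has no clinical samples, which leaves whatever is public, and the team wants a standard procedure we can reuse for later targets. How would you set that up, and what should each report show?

I'd build one scripted analysis, using TCGA for discovery and an independent cohort for replication, and have a statistician review it once.

1. Download TCGA-ESCA expression from GDC and outcomes from the TCGA Clinical Data Resource. Keep one primary tumor per patient.
2. Analyze squamous carcinoma and adenocarcinoma separately, as they are different diseases. Each has only about 80 to 95 patients.
3. Fix the expression rule before viewing outcomes. Cancer-testis antigens are often off, so compare positive with negative (say, above 1 TPM). Use continuous log expression for broadly expressed targets.
4. Fit a Cox model of overall survival, adjusted for age and stage. Its hazard ratio compares death rates, with values above 1 meaning worse survival. Allow about ten deaths per model term.
5. For weakly expressed targets (roughly 1 TPM or less), read processing can change the result. Keeping GDC as primary, also download UCSC Xena's older RSEM values. Report their correlation and both hazard ratios per standard deviation, using identical patients and covariates, and flag conflicting conclusions.
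6. Repeat in a GEO cohort, such as GSE53625 for squamous disease, checking that a probe exists and distinguishes your antigen from close relatives.

Each report should show the percentage of positive tumors, normal tissue expression (GTEx and Human Protein Atlas), Kaplan-Meier survival curves, patient and death counts, and hazard ratios with 95% confidence intervals. End with a verdict of replicated, suggestive or inconclusive.

UCSC Xena gives a first look without coding, but avoid any tool's "best cutoff" option, which inflates significance. Also state in every report that a good target needn't predict survival: tumor selectivity and prevalence matter more.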